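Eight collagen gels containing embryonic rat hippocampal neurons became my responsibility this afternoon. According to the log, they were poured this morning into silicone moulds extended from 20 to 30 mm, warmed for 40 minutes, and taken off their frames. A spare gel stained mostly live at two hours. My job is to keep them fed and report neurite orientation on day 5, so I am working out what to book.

The moulds came off their frames after 40 warm minutes, so a 50% stretch was released into collagen that had already set. That can kill most neurons within three days, however round and viable they look today. I will therefore book another dissection and recast, releasing when fibrils first appear, about five minutes in at room temperature, before warming. At that stage the same strain aligns the gel and leaves cells alive. The evidence for delayed loss is only qualitative, so I will stain on day 3 beside an unstretched control.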